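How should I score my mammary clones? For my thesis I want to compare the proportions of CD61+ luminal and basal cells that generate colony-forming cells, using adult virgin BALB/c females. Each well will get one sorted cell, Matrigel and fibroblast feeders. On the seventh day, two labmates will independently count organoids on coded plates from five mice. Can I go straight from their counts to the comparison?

Replate a pilot from both populations, and include the wells your labmates call empty. Around half the luminal wells containing colony-forming cells show no organoid, while basal wells are seldom missed. Your counts would put luminal cells behind even though the frequencies are similar, and coded plates and extra mice can't repair that.

Record the visual scores first. Treat each well separately with 5 mg/ml dispase at 37°C for 60–90 minutes, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette. Plate with irradiated fibroblasts in adherent culture, using mammary colony medium with serum, EGF and 10 µM Y-27632, at 5% oxygen. Count colonies 6–7 days later and line them up against the scores. Mark any single-colony wells, as these could be undivided founders.

Give dilution-corrected output per positive clone separately, with medians and distributions. Expect basal clones to be about sevenfold richer.

If the empty wells change your comparison, which is likely, replate for the whole experiment and use the fraction of assayed wells giving colonies.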